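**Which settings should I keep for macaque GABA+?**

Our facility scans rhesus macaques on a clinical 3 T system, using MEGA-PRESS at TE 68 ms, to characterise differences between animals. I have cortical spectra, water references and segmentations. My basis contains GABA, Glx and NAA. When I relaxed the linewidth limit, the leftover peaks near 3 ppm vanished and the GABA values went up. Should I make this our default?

**Best answer**

Probably not. Your basis omits macromolecules, so the freed GABA line may have engulfed them along with unrelated signal at 3.2 ppm. That would erase residual peaks while making comparisons between animals worse.

Draw each version's average GABA component and baseline over the average spectrum. Keep the settings where GABA avoids 3.2 ppm and the baseline stays level beneath 3.0 ppm, even if peaks remain. Also check which version's water-referenced values, without tissue correction, rise more consistently with grey matter fraction. This reasoning comes from human spectra, so let those plots show whether it holds in macaques.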